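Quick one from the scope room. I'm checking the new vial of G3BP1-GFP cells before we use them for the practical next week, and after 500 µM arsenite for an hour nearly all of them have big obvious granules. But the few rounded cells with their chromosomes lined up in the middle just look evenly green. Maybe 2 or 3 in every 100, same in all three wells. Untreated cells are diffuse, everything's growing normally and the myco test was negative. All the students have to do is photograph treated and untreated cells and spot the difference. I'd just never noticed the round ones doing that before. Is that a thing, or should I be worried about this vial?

Yes, it's a thing, and your vial sounds fine. Round cells with their chromosomes lined up in the middle are in metaphase, and mitotic cells are known to resist forming stress granules, even with arsenite. The G3BP1-GFP stays spread through the cell, so they look evenly green. Two or three in a hundred is an ordinary number for a growing culture.

With diffuse controls and clear granules in nearly everything else, you have just what the practical needs. Keep the same dose and timing, and plate for about 60 to 70% confluence on the day so individual cells are easy to see. Tell the students to photograph the flat, well-spread cells, using the same exposure for both conditions. The round ones would make a nice bonus question for anyone who spots them.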